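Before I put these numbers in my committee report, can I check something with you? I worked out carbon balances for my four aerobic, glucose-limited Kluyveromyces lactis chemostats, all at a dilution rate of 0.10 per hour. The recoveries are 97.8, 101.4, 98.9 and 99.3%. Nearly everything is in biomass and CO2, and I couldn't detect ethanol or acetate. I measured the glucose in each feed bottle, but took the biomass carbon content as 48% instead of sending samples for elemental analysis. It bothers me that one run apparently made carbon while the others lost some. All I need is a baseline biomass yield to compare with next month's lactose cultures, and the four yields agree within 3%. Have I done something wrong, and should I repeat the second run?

Nothing here suggests a mistake, and I would not repeat the second run. Recoveries of 97.8 to 101.4% are very good for chemostats. Each combines measurements of feed glucose, liquid flow, dry weight, gas flow and CO2, so errors of a few percent in either direction are expected. A result slightly above 100% is no more troubling than one slightly below it.

Your mean is 99.4% with a standard deviation of 1.5 percentage points, which is consistent with complete recovery. Finding nearly all the carbon in biomass and CO2 is also what you would expect from aerobic, glucose-limited K. lactis at this dilution rate.

Assuming 48% carbon is normal practice. If the true value were 46 or 50%, all four recoveries would shift together by roughly two to three points, and your yield in grams of biomass per gram of glucose would not change.

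Report the mean yield and standard deviation from all four runs, and add: "Carbon recovery was 99.4 ± 1.5% (mean ± SD, n = 4), assuming 48% carbon in dry biomass. Ethanol and acetate were not detected."

Next month, keep the same methods and compare yields per mole of substrate carbon, since anhydrous lactose contains about 5% more carbon per gram than glucose. Check whether your lactose is the monohydrate when making up feeds and standards.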